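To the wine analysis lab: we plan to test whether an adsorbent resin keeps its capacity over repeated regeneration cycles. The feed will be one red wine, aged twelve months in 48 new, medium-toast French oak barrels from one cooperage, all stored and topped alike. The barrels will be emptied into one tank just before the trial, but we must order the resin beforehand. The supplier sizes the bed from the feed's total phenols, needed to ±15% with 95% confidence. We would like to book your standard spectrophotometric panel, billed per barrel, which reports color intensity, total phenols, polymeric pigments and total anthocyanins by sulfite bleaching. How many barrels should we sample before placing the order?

The resin will see a blend of all 48 barrels, so I need only their mean total phenols. With one wine, one cooperage and uniform handling, the question is how much that particular reading can drift between barrels in a year.

On a panel like this, total phenols is essentially absorbance at 280 nm, which responds to aromatic rings and anything else absorbing there. A red wine might read around 50 absorbance units, mostly from grape material that every barrel received equally.

New oak does vary, and it contributes ellagitannins, vanillin and nonphenolic toast products such as furfural, all of which absorb in that region. But I would expect them to add only a few units altogether, with the differences between barrels smaller still. Your tolerance is seven or eight units.

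Uneven oxygen ingress and sulfite levels could noticeably shift color, bleachable anthocyanins and polymeric pigments. However, an anthocyanin bound into a polymer keeps most of its ultraviolet absorbance, so scatter in those readings should not set the sample size. Precipitation does remove phenols and evaporation concentrates them, but shared storage and topping should keep both similar across barrels. Suspended lees would inflate the reading by scattering light, which routine clarification handles.

I therefore expect a standard deviation between barrels of about 5% or less, including analytical error. At 5%, three barrels give a 95% interval of 4.3 times 5 divided by the square root of three, or roughly ±12%. Two would give about ±45%, because the spread is so poorly estimated, while four would buy precision you do not need.

I would sample three barrels chosen at random and order on their mean. Before ordering, confirm that the supplier sizes from the 280 nm measure, since a Folin value is not interchangeable, and that the three results have a standard deviation below about 6% of their mean. The spread is my estimate, but I am fairly confident three will suffice.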